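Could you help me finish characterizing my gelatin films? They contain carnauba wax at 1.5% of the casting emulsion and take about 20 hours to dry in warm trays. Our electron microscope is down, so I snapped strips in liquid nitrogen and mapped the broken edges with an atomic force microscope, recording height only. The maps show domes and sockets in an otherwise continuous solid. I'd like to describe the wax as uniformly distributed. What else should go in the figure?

The panel you most need is an optical cross-section with the wax dyed. Height maps share the weakness of fracture SEM: they record shape, and a wax-rich skin may break flush with the gelatin. Your domes could coexist with layers on both faces.

Recast with Sudan III added to the wax before emulsification. View sections at roughly 200× under differential interference contrast, beside plain gelatin to recognize edge artifacts. Inspect the tray side as carefully as the top, since buoyancy does not keep it clear.

Meanwhile, hold some dyed emulsion at tray temperature for 20 hours or more and watch for colored cream. Once the SEM is repaired, search several areas of each face at 1000–2500× for waxy crusts. Contact angle, gloss and vapor permeability against plain gelatin can corroborate, but cannot locate the wax.

Keep "uniformly distributed" if color spans the thickness and the surfaces agree. If you find bands, write "partly stratified". Little is known about how often layers are missed, so let your sections decide.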